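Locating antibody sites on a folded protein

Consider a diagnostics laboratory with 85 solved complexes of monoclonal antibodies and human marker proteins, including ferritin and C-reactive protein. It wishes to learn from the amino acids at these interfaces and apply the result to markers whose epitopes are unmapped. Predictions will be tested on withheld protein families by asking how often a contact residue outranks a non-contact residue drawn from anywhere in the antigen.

A hasty analysis would discard buried residues as irrelevant to binding, and so underestimate how well composition can predict. The test described is an all-residue AUC, which rewards telling surface from core. Propensities summed over a region capture that distinction well, provided the core was in their background. Geometric exposure is an incomplete substitute.

The laboratory should therefore count residues within 4 Å of antibody as epitope and all others as background. With pseudocounts added and redundant sequences down-weighted, each amino acid receives the value log(epitope frequency/background frequency). A residue's score is the total of these values within Cα radius k, each multiplied by 1 − 0.8d/k at distance d. The radius is tuned on training families, with about 22 Å a sensible starting point. A tuned exposure contribution then offers a slight improvement. Geometry should come from the biological assembly without antibody, which for ferritin means the complete shell.

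The resulting table needs careful interpretation. A high value may mean that an amino acid usually lies outside, without implying that antibodies particularly favour it.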